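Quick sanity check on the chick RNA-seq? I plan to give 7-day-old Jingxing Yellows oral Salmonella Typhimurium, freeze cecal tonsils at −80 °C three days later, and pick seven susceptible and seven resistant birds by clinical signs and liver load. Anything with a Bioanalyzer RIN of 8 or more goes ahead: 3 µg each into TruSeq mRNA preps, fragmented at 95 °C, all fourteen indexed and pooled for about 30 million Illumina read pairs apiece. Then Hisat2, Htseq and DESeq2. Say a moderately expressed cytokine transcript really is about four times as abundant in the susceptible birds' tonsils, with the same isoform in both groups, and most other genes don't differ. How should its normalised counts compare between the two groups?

Its normalised counts should average about four times higher in the susceptible birds, which DESeq2 will report as a log2 fold change near +2 with resistant birds as the reference.

The number of read pairs a transcript yields depends on its abundance, its length and how efficiently it gets through poly(A) selection, fragmentation and PCR. Those last factors can distort comparisons between different genes, but you're comparing the same isoform, from similarly intact RNA, through the same prep. They act on both groups alike and cancel in the ratio.

The one thing that could shift that ratio is library composition, since sequencing measures each transcript's share of the total. For that to mislead DESeq2's median-of-ratios normalisation, a large fraction of genes would have to move in the same direction. Most of yours don't differ, so the size factors will correct for both composition and uneven pooling.

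At 30 million pairs, a moderately expressed gene should get roughly hundreds to a few thousand counts per bird, so counting noise will be small next to variation between birds. For example, a resistant mean of 500 would correspond to a susceptible mean of about 2,000. Individual chicks will scatter, and the estimate won't be exactly fourfold, but seven per group should usually detect a difference that large. Give DESeq2 the raw HTSeq counts and go ahead as planned.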